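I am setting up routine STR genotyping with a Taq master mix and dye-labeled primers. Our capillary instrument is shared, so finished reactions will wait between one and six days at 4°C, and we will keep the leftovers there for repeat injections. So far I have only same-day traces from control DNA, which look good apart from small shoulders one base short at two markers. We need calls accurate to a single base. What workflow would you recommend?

Your priority is to inactivate or freeze the reactions as soon as cycling ends. Even at 4°C, Taq can extend the normal A-tailed allele, N, by another untemplated base. At a vulnerable marker, expect N+1 to reach a fifth to a third of the allele's height in under a week. At room temperature it can replace the allele within days.

1. Arrange to size an aliquot straight from the cycler, and save that trace as your reference.
2. Protect the remainder immediately by freezing at −20°C, adding three volumes of formamide, or bringing EDTA to about 3 mM. EDTA has to tie up the magnesium, and 1 mM is too little. Expect protection for about a week, and verify longer holds.
3. Treat the short shoulders cautiously. They probably reflect incomplete A-tailing, but extra polymerase and longer final extension also drive N+1. Use the least that clears them.
4. Look at the 5′ base of each unlabeled primer. The tendency toward excess addition runs G ≥ A > C > T, though that alone will not identify problem markers. Tails designed to promote adenylation can cause it, so try removing them where N+1 appears.
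5. Store untreated and protected portions for your longest realistic wait, then size both. At each marker, compute the converted fraction from peak heights as H(N+1)/[H(N) + H(N+1)]. A longer peak half as tall as N means one third has converted. An increase confined to untreated portions points to ongoing enzyme activity.
6. Reheat questionable samples in fresh formamide. An added base will persist, which helps rule out secondary structure.
7. Check stored sizes against the reference even when peaks look perfect, because full conversion leaves no doublet. If they have moved, use the original trace or repeat the PCR.

These rates rest on narrow evidence, and some formulations show no shift. Repeat step 5 whenever you change primers or master mix.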